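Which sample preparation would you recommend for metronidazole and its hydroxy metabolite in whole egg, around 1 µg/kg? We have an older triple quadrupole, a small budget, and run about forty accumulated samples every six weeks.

Since your samples wait up to six weeks, homogenise them on arrival and freeze single-use aliquots in the dark at minus 20 °C or below. A month in the fridge can remove more than half of both compounds, potentially making 1 µg/kg undetectable, and internal standards added at extraction cannot correct for that.

I would then use acetonitrile extraction with salting out, a hexane wash and a concentration step. It is cheap, and forty samples fit into a day or two.

- Spike 5 g of homogenate with deuterated metronidazole and hydroxymetronidazole at about 2 µg/kg, and leave for 15 minutes.
- Shake with 10 mL of acetonitrile, add 4 g of magnesium sulfate and 1 g of sodium chloride, shake immediately and centrifuge at about 4,000 g for 10 minutes.
- Wash 6 mL of the upper layer with 5 mL of hexane, and discard the hexane.
- Evaporate under nitrogen at 40 °C, stopping just short of dryness to limit losses.
- Make up to 0.5 mL with 0.1% aqueous formic acid, filter and inject 10 to 20 µL onto a C18 column, starting near 5% organic.

Use matrix-matched calibrators, and first try blank egg spiked at 0.5 µg/kg to confirm that both transitions are visible for each analyte. For eggs already refrigerated for weeks, aim nearer 0.1 µg/kg and report their storage history. If suppression defeats your instrument, add mixed-mode cation exchange cleanup, loading in acid and eluting with ammoniated methanol. If sensitivity is ample, skip evaporation and dilute with water.

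Store controls alongside the samples to demonstrate stability over the full six weeks, ideally egg from dosed hens, since spiked egg may behave differently.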